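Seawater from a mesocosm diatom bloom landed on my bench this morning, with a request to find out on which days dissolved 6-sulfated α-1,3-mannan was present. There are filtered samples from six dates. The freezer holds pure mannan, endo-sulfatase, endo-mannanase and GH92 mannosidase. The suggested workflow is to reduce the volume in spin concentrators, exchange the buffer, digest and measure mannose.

If I follow that workflow, I could get six zeros from water that contains the mannan. Spin concentrators keep the bloom's other polymers too, and crude exudate can stop these enzymes altogether.

Each sample must therefore go over an anion exchanger before it meets an enzyme. With a mixed community, I should first run salt steps and hydrolyse portions in acid to see where mannose appears. My starting conditions will be 1.35 M NaCl for washing and 2.5 M for elution, followed by desalting.

The readout needs changing as well. These three enzymes mostly stop at mannose-6-sulfate, so I will add an exo-acting sulfatase for that sugar before measuring mannose, and subtract an undigested control.

Support for this cleanup comes from limited work on cultures, so I must verify it in bloom water. For every negative date, I will add equal amounts of pure mannan to the purified fraction and to buffer. If the fraction gains less signal, that date stays inconclusive until I have purified it further and retested it.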